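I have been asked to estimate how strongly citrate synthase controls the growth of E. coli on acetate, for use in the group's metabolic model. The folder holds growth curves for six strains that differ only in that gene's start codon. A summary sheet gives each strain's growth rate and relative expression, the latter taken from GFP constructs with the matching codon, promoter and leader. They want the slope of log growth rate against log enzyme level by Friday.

Expression columns like this one come from putting each codon in front of a reporter and reading its glow. Each number therefore describes that codon together with GFP. On citrate synthase, different mRNA folding or a nearby start could move the values severalfold and shuffle their order, despite the shared leader. My slope could be badly wrong, and a flat response might only mean that the enzyme never dropped.

So I need a measured horizontal axis before fitting anything. I will look for in-frame starts early in the gene, then request citrate synthase protein measurements from all six strains grown on acetate. Each lysate needs a wide dilution series, because I cannot predict which will be strong. Even a codon that was dark with GFP cannot be entered as zero.

If the levels bunch together, we should randomize all three bases of this gene's start, screen for well-spaced enzyme levels, and sequence, rebuild and retest those clones. Then I can fit log growth against log measured protein near the parental level. Until the protein is measured, I can report growth rates by strain, but no control coefficient.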